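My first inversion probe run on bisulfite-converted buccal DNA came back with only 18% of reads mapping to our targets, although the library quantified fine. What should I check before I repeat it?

My best bet is that much of the library is probes that closed without copying a target. These empty circles amplify and quantify just like real product. Before repeating anything, run the library on a TapeStation or gel and inspect the commonest unmapped reads, which should separate the main causes.

If you see a band shorter than expected by about your gap length, and reads with one arm running almost straight into the other, it's empty circles. Gel purify the correct band and resequence to rescue this library. Next time, try three and ten times less probe, and use fresh exonucleases I and III to clear unreacted probe. Too little template makes this worse, and buccal DNA can be degraded and substantially bacterial. Check it by human-specific qPCR and aim to convert 200 to 500 ng of human DNA.

Check the gap fill too. With Stoffel fragment and Ampligase, more dNTP can mean fewer inserts relative to empty and chimeric circles, so try 5 and 50 nM with a 16-hour fill at 50 °C. Some protocols work well with much more, so test these beside your current conditions.

If the size is right and the inserts look like your targets, suspect the analysis. Trim adapters, UMIs and arms, then realign with Bismark in non-directional mode, since probe libraries can read the strands that the default ignores. Try the two reads separately too. If mapping jumps, you may not need a repeat.

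If reads map well but elsewhere, or to many places, count them by probe arm. Conversion reduces sequence complexity, so a few probes landing in repeats can swamp a run. Drop or redesign those. If the problem is spread across the panel, confirm that the arms were designed against the converted strand and try hybridising a few degrees warmer. Also check that non-CpG cytosines read at least 99% converted, because poor conversion hampers arm binding.

Make the repeat a small one, with two buccal samples, good converted blood DNA and a no-template control in each condition, and stop the PCR before it plateaus. Sequence it and choose by the fraction of reads with inserts and the number of targets covered. If only buccal fails, work on the input. If both still fail and you have just a few dozen targets, multiplex bisulfite PCR is the easier fallback.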